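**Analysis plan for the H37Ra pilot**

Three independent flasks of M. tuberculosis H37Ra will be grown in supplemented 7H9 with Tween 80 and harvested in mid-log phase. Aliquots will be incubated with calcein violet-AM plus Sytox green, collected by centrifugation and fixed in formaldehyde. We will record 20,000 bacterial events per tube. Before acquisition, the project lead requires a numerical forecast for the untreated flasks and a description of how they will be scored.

**Forecast.** Each flask should be roughly 90–95% calcein-only and at most about 5% Sytox-only. A seemingly cautious forecast of 60–70% would presume dye exclusion and fixation damage that this procedure does not normally cause. It would also allow a faulty baseline to go unnoticed. Our range is borrowed from H37Rv and has yet to be established for H37Ra.

**Scoring.** The decisive boundary is the live gate's Sytox limit, which we will trace outside the complete live cluster of an untreated aliquot given both dyes. Taking it from unstained bacteria risks calling faintly green, healthy cells double-positive. Unstained bacteria will supply the calcein cutoff, and a heat-killed aliquot given both dyes will locate the dead gate.

**Checks.** After assessing spillover with each dye alone, we will test whether blends containing 0, 25, 50, 75 and 100% killed bacteria track their nominal composition. If a flask falls well short of the forecast, we will examine gate placement, then its growth record and clumping. Excess double-positives with few Sytox-only events under sound gates will point towards ageing.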